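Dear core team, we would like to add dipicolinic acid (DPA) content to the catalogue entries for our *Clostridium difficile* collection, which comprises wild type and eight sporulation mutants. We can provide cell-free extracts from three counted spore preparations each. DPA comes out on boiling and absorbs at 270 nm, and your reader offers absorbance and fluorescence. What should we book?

Dear colleagues, you would be comparing complex mixtures optically, and anything else that affects the chosen wavelength can pass for the target. In brain imaging through a mouse's cleared skull, running can produce signals that mimic neural activity, possibly because blood's light absorption changes. For you, proteins and nucleotides could inflate absorbance and get a deficient mutant catalogued as normal.

Please book both modes. Spores almost without DPA can give high A270 unboiled, so boiled readings against buffer cannot establish normal content. From every preparation, send supernatants of two equal aliquots, one boiled and one held at 37°C for an hour. Avoid phosphate buffer. We will report the absorbance difference and confirm it by terbium fluorescence, with standards and spike recovery.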